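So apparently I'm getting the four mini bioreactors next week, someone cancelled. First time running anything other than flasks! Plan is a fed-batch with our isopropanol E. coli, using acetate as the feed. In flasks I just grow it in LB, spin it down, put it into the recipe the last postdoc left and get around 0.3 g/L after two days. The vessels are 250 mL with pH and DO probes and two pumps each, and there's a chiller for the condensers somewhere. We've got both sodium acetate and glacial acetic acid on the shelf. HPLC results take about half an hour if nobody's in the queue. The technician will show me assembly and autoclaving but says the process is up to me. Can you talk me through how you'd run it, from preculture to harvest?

I'd feed acetic acid through the pH controller, since acetate consumption raises pH. Feeding sodium acetate piles up salt.

1. Grow an LB starter, then preculture in the postdoc's medium with antibiotics, ammonium, 2 g/L yeast extract and 2 g/L acetate as sodium salt.
2. Inoculate 150 mL of the same to OD 0.2 to 0.5. Use your flask temperature, 0.5 vvm air and stirring that holds DO above 30%.
3. Hold pH 7 with 20% acetic acid. Use pump two for ammonium sulfate.
4. Induce, if needed, around OD 1 to 2. Chill the condensers, because isopropanol strips out.
5. Run HPLC three times daily, keeping acetate at 1 to 3 g/L with sodium acetate.
6. Harvest into cold, capped tubes when titre plateaus, probably at 48 to 72 hours.

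As insurance, start two vessels with resuspended LB cells at your usual density.

Product can come from yeast extract itself, so compare flasks with and without acetate this week. If titres are similar, repeat without extract, adding 0.9 g/L aspartate once, plus vitamins, if growth stalls. That may not work for isopropanol strains.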